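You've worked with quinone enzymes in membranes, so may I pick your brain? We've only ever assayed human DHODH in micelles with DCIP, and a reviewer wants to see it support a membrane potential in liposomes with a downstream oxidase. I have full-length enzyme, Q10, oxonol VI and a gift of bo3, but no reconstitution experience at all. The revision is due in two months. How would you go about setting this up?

I'd co-reconstitute DHODH and bo3 into preformed Q10 liposomes. DHODH reduces the quinone and bo3 generates the potential. Two months is realistic if you spend the first fortnight getting bo3 working alone. These are starting conditions.

1. Dry 10 mg of PC/PE/cardiolipin, about 60:30:10, with 1 to 2 mol% Q10. Hydrate in 1 mL of 20 mM HEPES, pH 7.5, with 50 mM potassium sulfate. Freeze and thaw five times, then extrude through 100 nm pores.

2. Add cholate to about 0.5%, then roughly 100 µg bo3 and 30 to 100 µg DHODH. Leave for 30 minutes on ice, keeping protein volumes small.

3. Remove cholate on a desalting column. Follow with washed Bio-Beads if either stock contains DDM or Triton, since residual detergent collapses the potential. Pellet at 150,000 g for an hour and resuspend. Keep on ice and use within two days.

4. Check oxygen uptake with 2 mM DTT and 20 to 50 µM Q1, which is worth ordering now, then separately with 0.5 mM dihydroorotate. Aim for at least twofold uncoupler stimulation with DTT/Q1.

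5. Follow 1 to 2 µM oxonol VI by absorbance at about 625 minus 587 nm, using 0.1 to 0.2 mg/mL lipid. Include 100 nM nigericin to convert the pH gradient into potential, start with dihydroorotate, and finish with 1 µM FCCP. Omit DCIP and Q1.

6. For the figure, show inhibition by brequinar and cyanide, plus vesicles lacking DHODH, across three preparations. Omitting Q10 may leave some activity because bo3 can carry bound quinone.

Oxonol reports the vesicles that become positive inside, so bo3 orientation matters. If respiration is good but the signal weak, check the dye with a valinomycin potassium diffusion potential, high potassium outside, which also provides calibration. A rapidly fading response suggests leaks and calls for more detergent removal. If it holds, try octyl glucoside reconstitution to alter orientation. ACMA quenching is a useful fallback, though it demonstrates a pH gradient rather than voltage.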